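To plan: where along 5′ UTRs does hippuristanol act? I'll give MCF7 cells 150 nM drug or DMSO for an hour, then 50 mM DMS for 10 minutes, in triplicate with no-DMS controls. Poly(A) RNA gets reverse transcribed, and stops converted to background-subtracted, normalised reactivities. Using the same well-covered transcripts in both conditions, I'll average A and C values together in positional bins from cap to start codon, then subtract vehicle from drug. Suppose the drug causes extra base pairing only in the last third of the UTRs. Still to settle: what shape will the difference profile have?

DMS methylates accessible A and C bases on their pairing faces, and those adducts stop reverse transcriptase. Extra pairing therefore lowers reactivity, and drug minus vehicle will be negative wherever hippuristanol increases structure.

Pooling A and C deserves a moment's thought. Adenines generally give more stops than cytosines, so if the A-to-C ratio changes from cap to start codon, each condition's own profile could slope without any change in structure. However, the same transcripts contribute the same nucleotides to each bin in both conditions. Where pairing is unchanged, the composition effect is identical in drug and vehicle and subtracts out. Where pairing does change, an A-rich bin may lose somewhat more signal than a C-rich one, which can alter the depth of a real dip but cannot create one elsewhere or reverse its sign. Pooling is fine for locating the effect.

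Normalisation puts the samples on a common scale. The last third of a 5′ UTR is usually only a few percent of the whole transcript, so protection there should barely move a transcript-wide scaling factor, and the unaffected bins should stay close to zero.

With bins defined as fractions of UTR length, the affected region lines up across transcripts. Averaging will soften its boundary, since individual helices start and end in different places. The triplicates will show how much scatter to expect around zero, while the depth of the dip will depend on how many bases become paired and in what fraction of molecules.

The difference profile should be flat and near zero from the cap through roughly the first two thirds of the UTR, then fall below zero across the final third, leading up to the start codon.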